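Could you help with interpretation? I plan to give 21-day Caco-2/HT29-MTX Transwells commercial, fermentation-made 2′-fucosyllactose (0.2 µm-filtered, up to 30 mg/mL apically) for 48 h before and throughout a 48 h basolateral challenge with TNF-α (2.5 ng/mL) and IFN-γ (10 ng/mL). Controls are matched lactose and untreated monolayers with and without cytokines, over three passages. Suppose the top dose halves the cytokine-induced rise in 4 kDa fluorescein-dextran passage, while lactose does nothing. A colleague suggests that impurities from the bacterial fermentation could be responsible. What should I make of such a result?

The obvious reading is that 2′-fucosyllactose protects the monolayer against cytokine-induced leak. The inactive lactose control argues against a general sugar or osmotic effect, and repetition over three passages argues against a quirk of one culture.

For your colleague to be right, something would have to survive purification, reach an active concentration and tighten the barrier from the apical side. Filtration removes bacteria but not endotoxin, so that is the natural candidate. However, commercial 2′FL is extensively purified, usually to infant-formula standards with tight endotoxin and protein limits. Even at 30 mg/mL, you would be adding only traces to cells that respond weakly to apical LPS, since they express little TLR4 and MD-2. When LPS does affect these barriers, it generally makes them leakier, which is the opposite of your result.

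The main remaining impurities are related sugars, such as lactose, fucose and difucosyllactose, typically totalling a few percent. You have already tested lactose at a much higher level, and the others would need to be far more potent than 2′FL, which is present at roughly 60 mM. Nothing here suggests that they are.

Fermentation impurities are therefore an unlikely explanation, and the straightforward reading holds. Provided the effect is consistent across passages, you can report that 30 mg/mL 2′FL halves the cytokine-induced rise in 4 kDa dextran permeability in this model, an effect that lactose does not share.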